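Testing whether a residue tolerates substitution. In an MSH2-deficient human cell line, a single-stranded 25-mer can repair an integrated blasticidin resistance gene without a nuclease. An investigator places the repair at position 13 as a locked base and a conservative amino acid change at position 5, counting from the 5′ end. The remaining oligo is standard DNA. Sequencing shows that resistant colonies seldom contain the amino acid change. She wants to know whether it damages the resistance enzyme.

Calling the substitution harmful would confuse failure to enter the genome with failure to survive selection. Even a harmless change at this position is usually lost, apparently because an endonuclease severs the annealed oligo's 5′ arm.

Delivery must therefore be secured first. Resynthesise the oligo with three consecutive phosphorothioate linkages running from the test base towards the repair: 5–6, 6–7 and 7–8. Any cut between the two changes discards the outer one, which probably explains why protection nearer the centre works less well. Modifying the terminus leaves those bonds exposed.

Next, prepare a control with a silent change at the same or a neighbouring position, protected by the same rule. Test both oligos with and without protection, recording colonies per cell and the proportion with both edits. If protection makes the amino acid change common, its earlier rarity reflected delivery. If only the silent change becomes common, a functional defect is more plausible.

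The control matters because the rescue is documented at only one mouse locus. It should not be assumed in repair-proficient cells.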